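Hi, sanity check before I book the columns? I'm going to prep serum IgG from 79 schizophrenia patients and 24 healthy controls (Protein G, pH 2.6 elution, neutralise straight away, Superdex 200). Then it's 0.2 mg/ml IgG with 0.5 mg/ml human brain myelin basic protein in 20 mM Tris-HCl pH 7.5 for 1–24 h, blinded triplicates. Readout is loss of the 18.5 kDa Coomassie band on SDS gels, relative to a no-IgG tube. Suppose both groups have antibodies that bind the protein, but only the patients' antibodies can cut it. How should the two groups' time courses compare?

My first question is whether binding alone could make the band disappear. SDS and heating should release myelin basic protein from the antibodies, so bound but intact protein will still run at 18.5 kDa, below the light chains at about 25 kDa if the gel is reduced. I also make the concentrations roughly 1.3 μM IgG and 27 μM substrate. Even if every antibody held two molecules, that would account for only about a tenth, and the specific fraction will be far smaller. Provided I load the whole mixture, binding won't imitate substantial cleavage.

Then I wonder about serum proteases coming along, because this unfolded substrate is easily cut and 24 hours is a long time. To mislead me, though, an active protease would have to survive Protein G washing and pH 2.6, then run with the 150 kDa peak. Most free proteases and large inhibitor complexes should separate from it. A tightly bound trace remains possible, but it would have to degrade the controls appreciably or be enriched in patients to distort the comparison. With identical purification, I don't expect it to dominate. Checking that activity tracks the IgG peak and disappears on IgG depletion would support the attribution.

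Any breakdown caused by the brain protein preparation itself should also appear in the no-IgG tube, so I would match that tube at each time point.

On your assumption, I expect the patients' IgG to produce progressive loss of the 18.5 kDa band, probably with smaller fragments appearing, while the healthy controls stay near the no-IgG level despite binding. Antibody catalysis is slow, so the groups may overlap at one hour and separate clearly by the later points, with rates varying considerably among patients. I would compare rates before the band is heavily depleted, and I'd go ahead and book the columns.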